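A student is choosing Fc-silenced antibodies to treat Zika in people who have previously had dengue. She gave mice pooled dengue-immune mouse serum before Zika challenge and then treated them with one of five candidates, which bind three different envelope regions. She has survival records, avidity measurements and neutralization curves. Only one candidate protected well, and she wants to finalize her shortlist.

**1. Which enhancer must she add before discarding any candidate?**

She needs human dengue-immune serum, ideally from two or more donors tested separately. Therapy appears to work partly by competing with the enhancing antibodies, and mice make a different mixture from people. Her four failures could therefore be specific to mouse serum. She should pilot each human serum's dose, then retest all five alongside nonbinding Fc-silenced, known protective and nonimmune-serum controls.

**2. Which bench measurement best compares candidates that bind different regions?**

Suppression of the same serum's enhancement is the better guide, because neutralization and avidity tend to track protection only within an epitope class. She should incubate virus with serum at its peak enhancing dilution, add candidate, then add K562 cells. At 48 hours, she divides the percentage infected by that with serum alone. Lower ratios are more promising.

**3. How far can she trust this approach?**

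It rests on limited dengue evidence, so for Zika she must check the ratios against survival herself. Human serum may also simply be easier to overcome, and benefit to patients is unproven.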